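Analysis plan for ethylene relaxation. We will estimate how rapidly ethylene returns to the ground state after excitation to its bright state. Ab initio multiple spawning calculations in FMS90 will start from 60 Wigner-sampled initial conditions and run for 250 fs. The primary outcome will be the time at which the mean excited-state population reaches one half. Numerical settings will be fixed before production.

We will report results at omax = 0.5. We will not increase it to seek convergence, because it sets both the minimum parent-child overlap at spawning and the maximum overlap between the back-propagated child and existing functions. Values near 0.9 or 0.1 can thus exclude useful spawns and delay decay artificially, and will not contribute to uncertainty estimates. As the recommended range is empirical, we will repeat matched initial conditions at 0.4 and 0.6. Any discrepancy will prompt a count of accepted spawns and of rejections by each criterion.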